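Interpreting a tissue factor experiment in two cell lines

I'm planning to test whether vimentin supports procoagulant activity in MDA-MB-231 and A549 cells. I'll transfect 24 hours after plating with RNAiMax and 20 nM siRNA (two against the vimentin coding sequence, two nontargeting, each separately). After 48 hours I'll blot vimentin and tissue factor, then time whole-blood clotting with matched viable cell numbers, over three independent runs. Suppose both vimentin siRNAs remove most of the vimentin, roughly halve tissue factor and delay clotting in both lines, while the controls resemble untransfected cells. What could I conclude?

The pattern would be hard to explain as a transfection artefact. Both nontargeting siRNAs resemble untransfected cells, so the lipid and RNA load are not responsible, and matching viable cell numbers means that slower clotting does not simply reflect fewer live cells. Agreement between a breast line and a lung line also argues against a peculiarity of one culture.

Could the siRNAs be acting through keratins or other cytoskeletal proteins instead? For that to mislead you, two different sequences would each have to hit an unintended target and happen to lower tissue factor by a similar amount in both lines. Intermediate filament genes are related, but siRNA cleavage requires a close nucleotide match, and distinct siRNAs generally have different seed-mediated off-targets, so that coincidence is unlikely. If the cytoskeleton instead changes because vimentin has gone, that is one of the routes by which vimentin has its effect. It would bear on the mechanism while leaving your conclusion intact.

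The two readouts also fit together. Tissue factor binds factor VIIa to initiate coagulation, so having less of it should lengthen the time before a clot forms. Clotting time is not linear in tissue factor, so you should not expect halving the protein to double the time. Report the band intensities and clotting times for each siRNA and line, with the three independent runs as your replicates.

You could conclude that vimentin supports tissue factor protein levels and procoagulant activity in both MDA-MB-231 and A549 cells, with the loss of tissue factor being the likely explanation for the delayed clotting.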